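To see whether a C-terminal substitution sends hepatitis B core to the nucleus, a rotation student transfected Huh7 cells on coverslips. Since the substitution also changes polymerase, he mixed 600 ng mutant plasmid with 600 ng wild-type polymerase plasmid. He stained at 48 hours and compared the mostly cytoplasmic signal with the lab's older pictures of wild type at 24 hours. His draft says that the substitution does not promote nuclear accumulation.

This experiment cannot yet support that sentence. The main weakness is the equal mass of polymerase plasmid, since excess polymerase favors cytoplasmic core and can conceal the effect he is seeking.

He should stay below one part polymerase to five parts core. With 1,200 ng in total, that means under 200 ng, so 150 ng plus 1,050 ng core is sensible. Even this may reduce nuclear staining, and the guideline comes from a single construct. He should therefore also try 0, 40 and 75 ng at the same core dose, topped up with empty vector.

The old pictures are also an unsuitable control, because wild type can be nuclear early and become cytoplasmic as it builds up. He needs his own baseline across doses and times, then a side-by-side comparison with identical DNA split, timing and antibody. A Western blot should confirm comparable expression.

I would ask for three independent experiments, with about 500 positive cells scored blind per sample, and fractionation to check any shift. His conclusion must hold without added polymerase too.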